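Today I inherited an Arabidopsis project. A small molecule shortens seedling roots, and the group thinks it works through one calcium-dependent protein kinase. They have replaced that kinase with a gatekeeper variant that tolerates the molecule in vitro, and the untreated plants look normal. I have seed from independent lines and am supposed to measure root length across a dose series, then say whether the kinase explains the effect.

I could simply divide the variant's EC50 by the wild-type EC50, but this kinase has many relatives. A variant with half its activity might yield normal roots because a relative carries more of the load. If our molecule blocks that relative as well, the expected resistance could disappear or invert.

So I will first compare equal amounts of both enzymes on a separate substrate without inhibitor. Autophosphorylation will not do, since it can survive the loss of substrate phosphorylation. Next I will test the molecule against relatives expressed in roots, starting with those that have small gatekeepers.

My plates need four dose series: our molecule, a selective inhibitor of the likely backup, a second target inhibitor that spares the backup and that the variant resists, and an unrelated growth inhibitor.

Resistance specific to the target inhibitors would support our hypothesis. Extra sensitivity to our molecule and the backup inhibitor alone would suggest compensation, without proving the target. This reasoning rests on drug responses for a single kinase, so I would check whether restoring full activity removes the sensitivity.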